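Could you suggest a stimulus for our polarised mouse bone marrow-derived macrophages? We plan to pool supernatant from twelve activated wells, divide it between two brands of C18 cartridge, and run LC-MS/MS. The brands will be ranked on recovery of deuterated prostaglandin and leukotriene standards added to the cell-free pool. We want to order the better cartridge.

Variation between wells would worry most people, but pooling removes it. Your plan does resemble those in which a trigger established on responsive cells leaves others near background. In your cell type, ionophore A23187 can produce substantially less mediator than *Staphylococcus aureus*-conditioned medium (1% v/v, 3 hours). Reports conflict, so anyone measuring biosynthetic capacity should check both.

That shortfall matters only when the answer depends on what the cells make. Yours depends on labelled standards that you add yourself, equally for both brands, so a feeble cellular response cannot erase your signal. Use the usual 2.5 µM A23187 for 15 minutes at 37 °C, pool, spike and split the supernatant, and buy the cartridge with better recovery.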